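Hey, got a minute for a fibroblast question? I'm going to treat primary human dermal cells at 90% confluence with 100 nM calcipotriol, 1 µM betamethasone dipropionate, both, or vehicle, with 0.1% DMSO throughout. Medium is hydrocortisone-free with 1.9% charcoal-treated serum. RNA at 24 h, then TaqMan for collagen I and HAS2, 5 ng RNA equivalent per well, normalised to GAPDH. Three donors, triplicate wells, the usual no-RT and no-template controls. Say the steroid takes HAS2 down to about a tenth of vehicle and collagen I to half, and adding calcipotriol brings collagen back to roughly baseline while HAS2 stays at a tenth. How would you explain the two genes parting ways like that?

Your assay reads the amount of each transcript relative to GAPDH at 24 hours, so it reflects synthesis, decay and any movement in the reference.

Either drug could shift GAPDH, but both targets share that denominator, so it cancels when you compare them with each other. To fake the collagen recovery, adding calcipotriol would have to halve GAPDH, and HAS2 would have to halve as well to appear unchanged. That is an unlikely coincidence in nearly confluent cells over one day. With equal RNA input, you would also see GAPDH come up about a cycle later.

I also wondered whether HAS2 could be sitting at the assay floor, hiding a recovery. A tenfold fall is only about 3.3 cycles, though, and dermal fibroblasts normally express enough HAS2 for that to remain measurable from 5 ng. Unless your Cts reach the mid-thirties or approach the no-RT signal, a rescue would show. If calcipotriol did nothing, both genes would stay at their steroid values, and if it simply blocked steroid action, you would expect both to rise.

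I would read this as real, gene-selective regulation. Glucocorticoids strongly suppress HAS2 by reducing transcription and destabilising an already short-lived message, and 1 µM is probably near saturation. Collagen I message is longer-lived, is less strongly repressed and has different inputs, including TGF-beta/Smad signalling. Calcipotriol, acting through the vitamin D receptor, can plausibly offset the collagen effect without relieving HAS2 repression, which also shows that the steroid is still active in the combination.

Your calcipotriol-only wells will refine that. If collagen roughly doubles there, two independent effects are cancelling, whereas if it stays flat or falls, calcipotriol is specifically countering the steroid's effect on collagen. Either way, you have restored collagen I mRNA with HAS2 still suppressed, and you would need procollagen and hyaluronan measurements to extend that to matrix production.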